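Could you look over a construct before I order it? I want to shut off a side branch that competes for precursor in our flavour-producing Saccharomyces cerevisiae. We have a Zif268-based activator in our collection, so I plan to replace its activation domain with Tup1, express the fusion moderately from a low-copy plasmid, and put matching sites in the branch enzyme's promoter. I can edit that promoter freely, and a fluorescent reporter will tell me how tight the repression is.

The pairing of Zif268 with Tup1 stands out. It can cripple this yeast's growth even at moderate expression, probably by silencing genes needed for growth at unintended binding sites. Tolerating Zif268 in an activator is no guarantee for a repressor. TetR–Tup1 allows normal colony growth, and your promoter can take its operators. One working setup uses the HAC1 promoter to drive the fusion from a centromeric plasmid, with four tet operators in the target. Check reporter repression cell by cell, and confirm that tetracycline reverses it. Order the TetR version.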